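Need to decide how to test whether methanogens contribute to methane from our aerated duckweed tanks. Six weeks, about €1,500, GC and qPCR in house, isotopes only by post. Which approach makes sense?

I'd use BES incubations backed by qPCR of mcrA transcripts and genes, which tests both activity and presence within your budget.

Incubate water, duckweed with roots, and sludge or biofilm separately, since methanogens can shelter in anoxic pockets. Run four replicates with and without 10 mM BES, measuring methane over 72 hours. Include killed controls, keep oxygen near tank levels, and use anoxic sludge to confirm that the BES works.

Allow one week for a pilot, three for incubations and two for qPCR and repeats. Lower production with BES, alongside mcrA, is good evidence. An unchanged or higher rate doesn't exclude methanogens. BES penetrates biofilms poorly, and it can stimulate production in oxygenated lake water, so it might mask its own inhibition in your tanks too. Freeze untreated material at −80 °C at the start and end for the transcripts.

Pay for isotopes only if the results conflict, as oxidation blurs source signatures and turnaround could exceed your deadline.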